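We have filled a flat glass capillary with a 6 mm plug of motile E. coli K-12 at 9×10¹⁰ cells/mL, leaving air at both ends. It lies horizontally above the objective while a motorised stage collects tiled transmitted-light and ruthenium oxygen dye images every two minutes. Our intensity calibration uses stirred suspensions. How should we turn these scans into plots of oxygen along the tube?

First find where the bacteria have stopped swimming. Oxygen reaches only a few hundred micrometres past each meniscus, and cells beyond that fall to the capillary floor. They scatter the fluorescence, making the middle look aerated, and stirred standards cannot reproduce this.

In every scan, mark both ends of the dense central stretch from transmitted light, and verify immotility at high magnification. Report that stretch as inferred anoxic. Apply your calibration only to the two swimming zones, checking that each profile drops to roughly zero at its inner boundary.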